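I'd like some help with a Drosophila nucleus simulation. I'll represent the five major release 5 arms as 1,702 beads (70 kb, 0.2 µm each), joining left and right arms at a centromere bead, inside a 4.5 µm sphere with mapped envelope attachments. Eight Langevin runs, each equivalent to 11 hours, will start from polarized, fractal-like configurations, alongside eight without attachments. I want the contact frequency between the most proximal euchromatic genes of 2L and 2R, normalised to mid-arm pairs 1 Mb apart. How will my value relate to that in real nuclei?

Contact frequency depends strongly on the length of chain between two loci. Your 1,702 beads cover about 119 Mb, which is the assembled arms without most of the pericentromeric heterochromatin. That omission might be tolerable for a general comparison with and without attachments, since both versions share it. Here, though, the missing DNA lies directly between the loci you are measuring.

In a real chromosome 2, the most proximal euchromatic genes of 2L and 2R are separated by roughly 15–20 Mb. Joining the assembled arms through one bead puts them within roughly 2 Mb, or much less, depending on where you draw the euchromatin boundaries. They will therefore contact about as often as your 1 Mb reference pairs, within a small factor, or more often if only a few beads apart.

If contacts fall roughly inversely with separation, the real ratio would be nearer 0.05–0.1. Heterochromatin compaction and Rabl alignment of the arms could raise that appreciably, but a single bead does not represent that folding. Normalising won't cancel the error, because the mid-arm pairs have their full intervening DNA.

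Insert roughly 200–300 heterochromatin beads at this junction, add the corresponding blocks to the other chromosomes, and vary their compaction. Without that, your value will overestimate the real one, probably by severalfold to tenfold or more, with or without attachments.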